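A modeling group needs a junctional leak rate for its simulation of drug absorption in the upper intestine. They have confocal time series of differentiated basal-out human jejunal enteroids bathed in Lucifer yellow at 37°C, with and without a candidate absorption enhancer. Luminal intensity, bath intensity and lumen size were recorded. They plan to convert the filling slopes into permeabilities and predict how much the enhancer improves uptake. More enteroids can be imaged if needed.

Estimate leakage from how well preloaded lumens hold the dye. The reason follows from a mass balance at constant lumen volume:

dL/dt = S − k(L − B).

L and B are luminal and bath concentrations, k is the leak constant, and S is inward secretion, probably by apical BCRP. The initial slope is S + kB, so a passive fit mistakes pumping for permeability. At the plateau,

R = L/B = 1 + S/(kB).

Thus tighter junctions give brighter lumens. Removing bath dye makes B zero, and S fades as the cells empty, leaving approximately

L(t)/L(0) = exp(−kt).

Accordingly, load with 100 µM dye at 37°C for roughly 30 minutes, wash, and image for 90 minutes in calcium-containing medium with or without enhancer. Fit background-subtracted intensities for k, then multiply by lumen volume over surface area for an apparent permeability. Confirm that EDTA exceeding the divalent cations sharply lowers the signal within 30 minutes. Lumens that never load yield no estimate.

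Accumulation is not seen consistently across laboratories. Check it locally, and test BCRP's contribution with Ko143.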